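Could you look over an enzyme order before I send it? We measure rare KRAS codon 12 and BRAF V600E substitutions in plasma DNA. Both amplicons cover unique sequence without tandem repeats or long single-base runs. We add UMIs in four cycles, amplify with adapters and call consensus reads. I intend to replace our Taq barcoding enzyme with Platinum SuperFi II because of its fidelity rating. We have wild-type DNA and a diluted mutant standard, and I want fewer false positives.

Go ahead and put the high-fidelity enzyme in the barcoding step. Your polymerase-derived false positives are miscopied bases, and fidelity describes exactly that error. A substitution made while the UMI is being attached can appear in every read of its family, so preventing it achieves something that consensus cannot.

Choosing by specification becomes unreliable when the targets are microsatellites. There the main artefact is strand slippage, and apparently similar proofreading enzymes can be about twofold apart, so their stutter has to be measured. Your amplicons lack the repeats that cause this, and you need no stutter comparison before ordering.

Verify the change as you would any other. Use the enzyme's own buffer, leave the adapter PCR alone, and confirm that enough reads reach both targets under your actual barcoding conditions. Collapse families containing three or more reads. In wild-type replicates, calculate mutant consensus reads divided by total consensus reads for each substitution, and set your cutoffs above those values. Finally, check that the diluted standard is recovered near its expected fraction.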